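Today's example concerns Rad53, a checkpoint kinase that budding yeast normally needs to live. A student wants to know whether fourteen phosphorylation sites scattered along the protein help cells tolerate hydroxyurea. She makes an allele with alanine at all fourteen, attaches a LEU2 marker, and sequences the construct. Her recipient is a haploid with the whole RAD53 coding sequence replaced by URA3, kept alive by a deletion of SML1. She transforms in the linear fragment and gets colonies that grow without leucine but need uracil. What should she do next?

Before answering, ask what other copies of the gene were in the cell when the fragment arrived. With an essential gene, we often transform a diploid that has one deleted copy and one intact copy. The intact copy can act as a template for recombination or repair, so some of our alanine codons can revert even though the marker goes exactly where we intended. In that setting, you must sequence the whole allele from the final haploids before believing that a mutant grows normally.

Now look at her recipient. It is haploid, and its entire RAD53 coding sequence is gone. It survives through the SML1 deletion, with no spare RAD53 anywhere. There is nothing from which to copy the original codons. She can therefore proceed in the ordinary way, and here is how.

First, she streaks several independent transformants to single colonies and confirms the marker exchange.

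Second, she runs PCR across both junctions, with one primer in each pair lying outside the transformed fragment. Together with the sequenced construct, that gives her reasonable grounds for the genotype.

Third, she puts wild-type RAD53 with the same marker into the same recipient. This matters because the control must also lack SML1.

Fourth, she checks on an immunoblot that the mutant protein is present at a normal level, so that she does not mistake instability for a signaling defect.

Fifth, she spots tenfold dilutions of mutant, control and untransformed recipient on plates with and without hydroxyurea, and repeats this with fresh cultures.

If the mutant is sensitive, the substitutions impair Rad53 function, and she can go on to ask why. If it matches the control while the recipient fails to grow on the drug, phosphorylation at those fourteen sites is unnecessary at the doses she tested. Other sites and other stresses remain open questions.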